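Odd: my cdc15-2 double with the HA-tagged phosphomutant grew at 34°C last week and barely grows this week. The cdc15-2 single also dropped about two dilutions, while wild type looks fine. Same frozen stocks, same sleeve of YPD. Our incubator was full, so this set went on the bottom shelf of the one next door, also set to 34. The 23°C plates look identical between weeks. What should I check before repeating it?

Check the actual temperature on that bottom shelf. My bet is that it runs warmer than your usual incubator. The cdc15-2 single dropped too, while wild type and the 23°C plates held steady, and near the restrictive temperature a single degree can cost two dilutions. A bottom shelf may also sit directly over the heater.

Put a thermometer in a small flask of water where the plates sat, leave it for a few hours, and read it, then use the same thermometer at your usual spot. An overnight logger is better still, because it catches swings. If the readings match, consider whether last week's plates warmed more slowly in a tall stack or a crowded, frequently opened incubator, giving the cells extra divisions.

For the repeat, spot one dilution series onto duplicate prewarmed plates and put one in each location, unstacked, with a 23°C control. If the difference follows the incubator, you have your answer. If both grow poorly, restreak from the freezer at 23°C and use cultures matched for density and growth phase.

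Judge the double only against cdc15-2 on the same plate, and include an HA-tagged wild-type version in cdc15-2 if you have one. Running measured temperatures of 32, 33 and 34°C will make the comparison much less dependent on one shelf. The tag would not explain this week's drop, but confirm any suppression or enhancement with an untagged phosphomutant before reporting it. A tag may occasionally alter or even reverse an interaction by affecting only the mutant protein, which the tagged wild type would miss.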